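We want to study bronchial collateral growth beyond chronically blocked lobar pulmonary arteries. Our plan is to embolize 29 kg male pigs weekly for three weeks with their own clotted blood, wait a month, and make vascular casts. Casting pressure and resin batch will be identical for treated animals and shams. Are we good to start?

Best answer: People will query uneven resin filling, but your standardized casting addresses that.

The weak point is asking a temporary obstacle to drive a slow response. If the obstacle is cleared, the stimulus ends, and the response can stall or regress. Your clots will dissolve and the arteries reopen, so sparse collaterals could be misread as a poor capacity for growth.

Use long silk on its own. It stays in the main and lobar arteries, probably by tangling, without clot, beads or drugs. Per session, flush about 15–30 size 0 strands, each 15 cm, separately in saline. Go left, right, left at weekly intervals and spare the right cranial lobe. Stop above mean pulmonary pressures of 40, 45 and 50 mmHg in turn, or sooner for reduced output, systemic hypotension or total occlusion. Plan for some deaths and for pressure near 50 mmHg a month later. The collateral response remains yours to establish, so document each blocked lobe angiographically before casting.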